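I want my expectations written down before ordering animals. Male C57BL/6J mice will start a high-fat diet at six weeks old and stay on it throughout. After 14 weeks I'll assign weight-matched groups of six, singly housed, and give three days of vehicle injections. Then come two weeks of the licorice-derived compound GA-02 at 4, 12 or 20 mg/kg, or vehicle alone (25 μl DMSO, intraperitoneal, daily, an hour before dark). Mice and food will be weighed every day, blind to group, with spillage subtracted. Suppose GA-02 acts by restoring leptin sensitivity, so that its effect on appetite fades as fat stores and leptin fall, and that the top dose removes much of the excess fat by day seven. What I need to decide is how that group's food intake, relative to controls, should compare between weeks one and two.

At the first dose, the mouse has large fat stores and high circulating leptin to which it responds poorly. If GA-02 restores sensitivity, that leptin becomes a strong signal of surplus. Dosed shortly before its main feeding period, the animal eats much less and draws on its fat. As the fat shrinks, leptin falls, so by day seven the same dose has much less signal to amplify. Hunger returns even though the compound is still working.

The animal also experiences isolation, handling and a daily DMSO injection, any of which could reduce feeding. To obscure the pattern, these would have to depress control intake nearly as much as the drug does. That is unlikely, since 25 μl is roughly 0.6 ml/kg in an obese mouse, the vehicle days absorb much of the initial disturbance, and controls receive the same handling. A modest dip in both groups is more plausible.

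Another possibility is that a mouse depleted of fat overeats in week two. This would require leptin signalling to fall below what the animal treats as sufficient. With dosing continuing and some excess fat remaining, it should instead approach a new balance at a lower weight. Its smaller body needs somewhat less energy, which also favours intake at or a little below that of obese controls. Sustained overeating is more likely after withdrawal.

The expectation to record is that the top-dose group eats far less than controls in week one, then recovers substantially towards control intake in week two, while weight loss slows or plateaus. As rough guides, intake might be 40 to 60% of control in week one and 75 to 100% in week two. Compare daily grams or calories per mouse, since dividing by a falling body weight would exaggerate the recovery. Such a rebound would fit the proposed mechanism and would not by itself indicate tolerance.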